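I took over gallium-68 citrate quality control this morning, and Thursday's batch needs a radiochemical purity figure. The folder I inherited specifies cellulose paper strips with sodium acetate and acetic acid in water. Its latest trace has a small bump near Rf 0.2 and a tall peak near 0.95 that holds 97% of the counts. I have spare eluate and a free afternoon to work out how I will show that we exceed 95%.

I must first run eluate alone, on both paper and iTLC-SG, in our buffer. Paper can send some free gallium to Rf 0.95, so that tall peak may conceal impurity. Experience elsewhere is mixed, which is why I need my own check.

If iTLC-SG holds all the eluate near 0.1 and carries product near 0.9, I will switch. Purity will be 100 × counts above Rf 0.5 / total counts, corrected for background and decay. I will also look for colloid at the origin of a second iTLC-SG strip developed in acid-citrate-dextrose.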